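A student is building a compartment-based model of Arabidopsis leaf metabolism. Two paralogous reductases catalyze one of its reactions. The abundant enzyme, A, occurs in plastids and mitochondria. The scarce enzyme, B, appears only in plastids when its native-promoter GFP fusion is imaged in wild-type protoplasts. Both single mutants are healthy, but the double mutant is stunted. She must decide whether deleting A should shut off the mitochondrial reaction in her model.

Image B's native-promoter fusion in the A knockout alongside wild type before writing that rule.

**Question 1. Why does the model depend on this comparison?**

A scarce protein can be undetectable in one compartment while an abundant, redundant paralog is present, even at higher laser power. The healthy single mutants and stunted double mutant suggest that B can cover for A, possibly in mitochondria too. Assigning B to plastids alone could make the model predict a metabolic block that the plant never experiences.

**Question 2. How should she run the experiment?**

She should verify the A knockout and use that healthy single mutant, since stunting complicates interpretation. She then transfects knockout and wild-type protoplasts in parallel with the native-promoter fusion. Additional wild-type samples receive B-GFP under the UBIQUITIN10 promoter, to test whether abundance limits detection, or tagged A as a positive control. She stains mitochondria and sets background thresholds from dye-only cells of each genotype. About 24 hours after transfection, she images with matched settings, exposing for mitochondria even if plastids saturate. She judges overlap in single optical sections, because projections can create false overlap, and records the fraction of positive cells per preparation.

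**Question 3. What rule should she enter?**

Mitochondrial signal in both the knockout and the strong-promoter sample supports the rule "A or B," so deleting A would leave the reaction available. Signal only after overexpression could be mistargeting. If neither test reveals it and the control works, "A only" is a reasonable provisional rule.

She should record the conditions behind each assignment, measure B's transcript in the knockout to check for induction, and seek support from wild-type organelle proteomics or compartment-specific complementation. These checks matter because the evidence for this approach is narrow and qualitative, and the mechanism is unknown. Mutant images cannot supply B's mitochondrial abundance in wild type.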